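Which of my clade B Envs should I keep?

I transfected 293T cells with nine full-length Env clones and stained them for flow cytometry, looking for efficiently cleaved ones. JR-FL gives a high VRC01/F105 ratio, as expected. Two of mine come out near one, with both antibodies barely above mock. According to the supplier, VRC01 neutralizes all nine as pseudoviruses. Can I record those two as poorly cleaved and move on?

Not yet. Glycan shielding can leave a plentiful, cleaved Env almost unstained by VRC01 despite neutralization, and dividing two background signals tells you nothing.

Restain with 2G12 and PGT121 to establish expression. After mock subtraction, divide PGT151, F105, b6 and 39F individually by a marker that binds, treating cleaved and uncleaved controls identically. Keep clones with high PGT151 and low values for the other three, however dim VRC01 looks. Expressed clones negative for all four remain undecided. Nobody knows how often the ratio misleads, so verify cleavage by blotting surface Env.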